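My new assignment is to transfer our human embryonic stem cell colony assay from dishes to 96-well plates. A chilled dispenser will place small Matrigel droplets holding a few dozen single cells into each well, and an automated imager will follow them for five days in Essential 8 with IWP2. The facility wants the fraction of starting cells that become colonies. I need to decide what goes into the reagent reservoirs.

First, I must put 1% (w/v) serum albumin alongside 10 µM Y-27632 in both the cell suspension medium and the overlay, keeping IWP2 at 2 µM. Loading only the ROCK inhibitor is tempting because that suffices for monolayers. However, a droplet is still sparse 3D culture in an albumin-free medium, and the imager would faithfully record avoidable deaths as failures to clone. With both present, I expect survival near what 10% CloneR provides.

The dispenser should deliver equal parts suspension and Matrigel, with the overlay added once the gel has set at 37°C. I will schedule an exchange at 24 hours that removes albumin and keeps both inhibitors. Dividing the final colony number by the starting cell number gives each well's fraction.

This advice rests on little evidence, and not every laboratory sees the gain. My first plate will therefore carry at least triplicate wells of the combination, each component singly, and CloneR. If few cells survive anywhere, I will try leaving the supplements on until the last scan.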